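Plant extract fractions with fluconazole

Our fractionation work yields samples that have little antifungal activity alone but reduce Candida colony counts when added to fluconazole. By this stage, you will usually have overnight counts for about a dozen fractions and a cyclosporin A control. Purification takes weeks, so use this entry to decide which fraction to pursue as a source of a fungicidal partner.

Choose on viable counts at 72 h. Overnight counts and kill rates can favor fractions whose survivors later multiply, as can happen with cyclosporin A itself.

1. Read the strain's fluconazole minimum inhibitory concentration at 24 and 72 h. A rise above twofold indicates tolerance, the slow growth we want to abolish. Without it, this assay may tell you little.
2. Inoculate replicate cultures near 10⁵ CFU/ml to leave four measurable logs. Include untreated, fluconazole-only and fraction-only cultures so that you can attribute any killing. Consider fluconazole at 10 µg/ml with brefeldin A at 15 µg/ml as a reference for lasting killing, because cyclosporin is only an early reference.
3. Sample at 0, 24, 48 and 72 h. Never discard an apparently cleared culture, since a few survivors can repopulate it.
4. Wash the cells to limit drug carryover, and spread them on drug-free agar. Plate 100 µl undiluted to detect 10 CFU/ml, and retain a wide dilution series so that regrowth is countable.
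5. Rank by log₁₀(CFU at 0 h) − log₁₀(CFU at 72 h). This number decides what we purify, because it credits only killing that lasts. Three logs is conventionally fungicidal.
6. Record rebound as log₁₀(CFU at 72 h) − log₁₀(lowest CFU), and compare it with replicate scatter, since low counts are noisy. List 24 h killing separately.
7. Treat fractions below detection as tied, then separate them with lower doses or larger plated volumes. Run longer if changing counts could reorder them.
8. Check the leaders across doses in a 72 h matrix. Resuspend the wells, spot 2 µl on drug-free agar and incubate for 24–48 h. Blank spots support killing but can miss sparse survivors.

Evidence for regrowth is limited to C. albicans in rich medium at single doses, so watch how the references behave in your system. Empty plates establish neither sterility nor activity in animals.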